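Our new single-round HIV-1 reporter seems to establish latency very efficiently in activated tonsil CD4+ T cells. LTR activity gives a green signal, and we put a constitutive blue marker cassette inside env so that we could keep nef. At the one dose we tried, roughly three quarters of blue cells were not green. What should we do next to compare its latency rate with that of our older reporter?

Move the blue cassette downstream of the second tat and rev exons, even though Nef is lost, and keep env inactivated separately. In its present intronic position, it can deplete Tat and Rev, making cells look latent artificially.

Next, titrate each reporter and compare double-positive cells as a share of blue cells at equal total infection. One dose can mislead because latency drops with increasing inoculum.

Not every lab sees the placement effect, so check your current construct's spliced tat/rev RNA, normalized to gag, against its unmodified parent after transfection.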